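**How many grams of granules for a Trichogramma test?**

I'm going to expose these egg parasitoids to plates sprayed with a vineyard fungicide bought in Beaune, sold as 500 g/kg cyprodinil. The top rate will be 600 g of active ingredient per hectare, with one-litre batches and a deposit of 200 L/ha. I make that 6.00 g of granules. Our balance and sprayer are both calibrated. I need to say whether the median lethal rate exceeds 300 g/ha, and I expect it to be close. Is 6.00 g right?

It is right if the granules really contain 500 g/kg, and you should find that out before spraying. Among crop fungicides and insecticides sold in France, assayed content goes from about a quarter less than stated to about 40% more. Any true difference passes into all your rates, however good the balance and sprayer. Weak granules would make cyprodinil seem gentler on the wasps, and strong ones harsher, which matters so near your threshold.

Mix the whole pack, take three portions and dilute each separately. Have them run by chromatography against a certified cyprodinil standard, along with a portion spiked with a known amount. An apparent gap could come from the sampling or analysis itself, so sort out poor spike recovery or scattered replicates before adjusting anything.

The mass in grams is 1000 × rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × content (g/kg)]. If a sound assay gave 400 g/kg, you would need 7.50 g.

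Stay with 6.00 g if the result matches 500 within assay uncertainty. If it doesn't, weigh according to the measured content and publish both contents.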